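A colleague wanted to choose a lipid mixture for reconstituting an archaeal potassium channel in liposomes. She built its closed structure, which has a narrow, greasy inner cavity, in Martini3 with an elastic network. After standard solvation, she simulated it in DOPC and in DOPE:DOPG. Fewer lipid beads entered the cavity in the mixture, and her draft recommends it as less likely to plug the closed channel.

Counts like these arise from lipids competing with whatever water the model holds in the cavity. An elastic-network Martini3 protein can retain water where an atomistic one would expel it. Her mixture might therefore look better only while the cavity is wet, with both membranes supplying plenty of lipid once it dries.

Before recommending anything, she should measure cavity water and compare it with atomistic runs if possible, because experience with this effect is limited to BK. Unless her closed cavity is known to stay hydrated, both membranes need wet and dry runs.

For the dry runs, she should clear the cavity of water and keep it out with V = ½k(R − r)², applied only to water within radius R, where r is distance from the cavity centre. Pilot runs should set R and k to dry nothing else. All systems need backbone restraints around 1 kJ/mol/nm², an alignment check and tens of microseconds across independent replicas.

Her revision should tabulate water, headgroups, tails and distinct lipids by condition. If the advantage appears only with water present, the recommendation must say so.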